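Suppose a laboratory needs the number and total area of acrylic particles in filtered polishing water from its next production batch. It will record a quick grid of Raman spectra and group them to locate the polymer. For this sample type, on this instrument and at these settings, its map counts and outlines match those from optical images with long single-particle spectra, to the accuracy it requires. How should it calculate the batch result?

Each point on a square grid of spacing s represents an area s². If clustering assigns n points to acrylic, the estimated area is A = n × s². Joining neighbouring acrylic points into patches gives the count N, with one patch taken as one particle.

Both calculations assume that the patches reproduce the real particles. A missed particle lowers N and A, a shrunken outline lowers A, and a split particle is counted more than once. Fast maps can break that assumption, as they do when they undercount polylactide and understate its area. Because some laboratories fare better than others, the assumption needs testing locally against optical outlines and a spectrum of about 20 seconds from each particle.

Here the counts and outlines already match that reference, with the same kind of sample, instrument and settings. A change to any of those would warrant another comparison, but this batch involves none. The laboratory should run its normal map and report N and n × s² without correction.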